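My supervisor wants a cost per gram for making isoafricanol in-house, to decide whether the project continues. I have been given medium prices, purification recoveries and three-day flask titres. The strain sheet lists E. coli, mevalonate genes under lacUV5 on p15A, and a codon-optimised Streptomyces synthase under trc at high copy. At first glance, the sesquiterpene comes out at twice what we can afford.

That cost rests on a titre the construct may be holding down. With mevalonate supplying the precursor, trc can provide too little synthase even from an optimised gene. T7 can roughly triple production, which could reverse our decision, although a gain of a fifth would not.

I can't assume either outcome. I'll request the synthase under T7 on a ColE1-type plasmid, with the upstream plasmid unchanged, and have both promoter versions grown in one DE3 host. Then I'll divide batch cost by grams recovered from the better strain before recommending anything.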